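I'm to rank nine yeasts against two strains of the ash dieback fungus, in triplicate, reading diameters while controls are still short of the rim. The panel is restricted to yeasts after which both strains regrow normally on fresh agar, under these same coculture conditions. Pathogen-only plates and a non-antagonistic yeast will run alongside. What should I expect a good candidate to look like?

Controls running out of room would compress the differences, but the reading comes before that.

Ranking on size does make me pause, because a colony's width says nothing about whether it survives. Where a panel mixes killers with yeasts that only restrain, a killer can sit halfway down the list and be dropped. For that to happen, though, the candidates must differ in what they leave alive. Mine all leave both strains able to regrow normally, so there is no killer to overlook, and strength of suppression is the thing to compare.

I expect the non-antagonistic yeast to give something like 15–30% inhibition, though my own plates will set the figure. A good candidate should clearly exceed it against both strains, with replicates in agreement. I'll calculate 100 × (C − T)/C from the diameters alone and in coculture, and rank the nine on inhibition across strains.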